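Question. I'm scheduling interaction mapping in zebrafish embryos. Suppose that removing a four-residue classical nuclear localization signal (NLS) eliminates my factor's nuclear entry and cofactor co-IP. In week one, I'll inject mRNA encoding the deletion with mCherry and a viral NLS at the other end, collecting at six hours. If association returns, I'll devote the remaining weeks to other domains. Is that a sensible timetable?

Best answer. Your schedule hinges on a test in which the deleted part has a potential understudy. If a second route delivers the same output, the first looks dispensable. In Golgi imaging, for instance, cargo can depart at normal speed without a sorting factor because it escapes through alternative tubules.

Your viral NLS could be that second route, possibly presenting the basic surface that the cofactor normally finds on the native motif. You could spend weeks mapping everywhere except the site that matters. The evidence is thin, so treat this as something to test in fish.

Even rescue from the other end of the protein cannot clear the motif of a binding role. Give week one to point mutants instead. Leave the basic first, second and fourth residues for importin, and make an alanine and a gentler substitution at the third, with no viral NLS. Book imaging first, then co-IPs against wild type and the deletion. If a nuclear mutant loses the cofactor, concentrate on the motif and its flanks. If both still associate, explore other domains but keep the motif listed, since its basic residues could serve both purposes.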